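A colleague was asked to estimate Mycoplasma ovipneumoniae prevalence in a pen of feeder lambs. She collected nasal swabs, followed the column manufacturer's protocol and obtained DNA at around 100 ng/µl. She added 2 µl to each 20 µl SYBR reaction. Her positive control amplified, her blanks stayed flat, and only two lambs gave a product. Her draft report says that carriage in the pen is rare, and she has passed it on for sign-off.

I would hold this report. The controls show that the reagents work, but neither contained lamb extract, which can stay strongly inhibitory after column cleanup. Her input of about 200 ng is itself a warning sign, though it is not a validated threshold.

She should repeat the whole set with original and tenfold diluted DNA side by side. Repeating just the two positives would skip any samples that were silenced entirely. A product with the proper melt peak in either well counts, and she should be prepared for severalfold more positives.

She should then report how many lambs were detected by only one template, together with diluted minus original Cq for the rest. Differences well under 3.3 point to inhibition. Differences near 3.3 with no new positives would support her original input. That check matters because the supporting evidence is slim.

Either way, “carriage is rare” overreaches, since nasal swabs can fail to identify most carriers even after dilution. Estimating prevalence calls for nasopharyngeal swabs, which recover more target with less background DNA and inhibition.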